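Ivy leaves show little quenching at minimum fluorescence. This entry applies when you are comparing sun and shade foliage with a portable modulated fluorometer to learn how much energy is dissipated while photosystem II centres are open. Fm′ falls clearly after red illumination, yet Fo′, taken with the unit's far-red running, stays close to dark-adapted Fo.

Test the instrument before concluding that open centres are barely quenched. Its far-red may intensify the measuring light enough to cancel much of the small real fall in Fo′.

To diagnose this, read an inert fluorescent target at your working settings with far-red on and off. The on/off ratio is g. Use a non-fluorescent blank to check for an added offset.

If g differs from 1, divide all far-red readings by it. Then deduct photosystem I fluorescence throughout, testing a range around 30% of Fo if it is unknown. Recalculate open-centre quenching as (Fo/Fo′ − 1) × Fm/Fo.

To confirm the repair, apply saturating pulses every 30 seconds during five minutes of recovery, with actinic light off and centres reopened. Note F′ just before each pulse and Fm′ at its peak, and correct them likewise. Regress Fm/F′ − 1 on Fm/Fm′ − 1 separately for each leaf. Because these readings nearly coincide, the slope gives an open-to-closed quenching ratio with little time for relaxation, and your recalculated ratio should agree.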